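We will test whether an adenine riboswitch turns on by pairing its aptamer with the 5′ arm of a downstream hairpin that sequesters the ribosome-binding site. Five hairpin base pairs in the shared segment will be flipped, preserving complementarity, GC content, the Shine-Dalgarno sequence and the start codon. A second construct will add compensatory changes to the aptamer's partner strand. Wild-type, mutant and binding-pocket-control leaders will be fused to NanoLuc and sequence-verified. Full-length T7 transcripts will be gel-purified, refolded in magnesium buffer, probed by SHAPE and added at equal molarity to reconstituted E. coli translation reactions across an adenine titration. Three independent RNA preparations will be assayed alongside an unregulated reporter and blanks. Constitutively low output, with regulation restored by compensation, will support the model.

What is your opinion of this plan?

Because the shared segment has two alternative partners, the first question is whether the mutations separate its two roles. Changing only the hairpin's 5′ arm would weaken both structures and could expose the ribosome-binding site. Flipping whole base pairs instead preserves the hairpin while breaking the proposed pairing with the aptamer. Low output is therefore the correct prediction, and changing the aptamer's partner strand should restore the competition.

Low output alone could have duller causes. Flipped pairs alter stacking even at constant GC content, and new bases near the Shine-Dalgarno sequence might weaken initiation or encourage misfolding. The compensated construct carries the same hairpin changes, however, so restored regulation would show that they do not themselves prevent translation. SHAPE provides a separate check for unintended folds.

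A subtler concern is that the aptamer's closing helix also supports the binding pocket, and base identity near the junction can matter. Compensation might therefore fail even if the model is right, but the plan draws support only from successful rescue. Rescue could partly reflect recovered adenine binding, yet that recovery would itself depend on the shared segment pairing with the aptamer, which precludes its pairing within the hairpin. This is essentially the mechanism being proposed.

Refolding full-length RNA could also mislead, since some riboswitches commit to a structure during transcription and cannot respond afterwards. That failure would be visible as an unresponsive wild type, so it could not pass for support. Direct effects of adenine on translation or NanoLuc would appear in the unregulated reporter and binding-pocket control. Equal amounts of gel-purified RNA in a reconstituted system largely remove differences in transcription, termination and decay.

No remaining risk seems likely to produce both the predicted loss and its specific rescue falsely, so the work should go ahead as planned. If that pattern appears with consistent SHAPE profiles, it will support the proposed pairing mechanism in vitro with fairly high confidence.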